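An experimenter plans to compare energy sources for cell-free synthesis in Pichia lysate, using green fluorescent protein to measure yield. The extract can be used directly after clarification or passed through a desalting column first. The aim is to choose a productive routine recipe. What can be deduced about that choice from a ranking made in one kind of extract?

Write a well's fluorescence as S = B + kY(e, p), where B is background, k is signal per unit protein, and Y is the yield with energy source e in preparation p.

Within one preparation and readout, assume k is the same for both sources. Subtracting no-template backgrounds and dividing then gives R(p) = Y(FBP, p) / Y(CP, p). Here FBP is fructose-1,6-bisphosphate and CP is creatine phosphate with creatine kinase.

The division cancels k but leaves p. Carrying a ranking between extracts therefore assumes that R stays on the same side of 1. That is unsafe here: R is about 2 for crude DSMZ 70382 lysate making this reporter, but below 1 in gel-filtered lysate.

Attributing the change to filtration requires the further assumption that reporter, readout and batch differences play no part, which is not established. Choosing a source requires only the ratio for the extract actually used.

Crude extract saves a column step, and its better source needs no purchased kinase. Adding 0.33 mM NAD reduces Y there. Hence, skip desalting, use 40 mM FBP, and omit NAD.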